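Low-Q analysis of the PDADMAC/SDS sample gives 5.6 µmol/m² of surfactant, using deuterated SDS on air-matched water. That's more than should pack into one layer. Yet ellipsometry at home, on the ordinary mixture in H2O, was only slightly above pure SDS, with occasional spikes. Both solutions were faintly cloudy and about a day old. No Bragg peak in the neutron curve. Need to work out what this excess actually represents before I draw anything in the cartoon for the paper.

My best bet is a normal monolayer plus sparse PDADMAC/SDS aggregates trapped at the surface. Your value corresponds to about 30 Å² per molecule, against roughly 40 Å² for packed SDS, so about a quarter of the signal is extra. Neutrons average over square centimetres, whereas the small ellipsometer spot would mostly see monolayer and spike when an aggregate drifts through. Cloudiness fits this, and sparse or disordered aggregates needn't give a Bragg peak.

The next possibility is that the two samples really differed. Near charge neutrality, mixing order, settling and pouring all change how much material reaches the surface, and different SDS batches can shift the phase boundary. Deuteration itself may also change how much assembles beneath the monolayer, though that isn't established for your mixture, so don't assume the same excess for ordinary SDS in H2O. A continuous second layer is less likely, because it should raise the ellipsometry baseline steadily, though it could have formed in the neutron sample alone. Also check the scale factor against D2O, the background and the water match. The polymer itself scatters too weakly to explain the excess.

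The quickest test is to repeat the ellipsometry with leftover deuterated SDS in air-matched water alongside the ordinary mixture, copying the beamline preparation and age. Log each for an hour or two with minimal averaging, and use Brewster angle microscopy if you can. Then centrifuge a portion and measure the clear liquid, transferred from below the surface. If the spikes and bright patches vanish while the baseline stays put, aggregates are the likely answer. A steadily higher signal from the deuterated mixture points to a sample difference.

Meanwhile, fit the full neutron curve, if you have it, and inspect any time slices and detector images. A uniform extra layer should give a steeper decay or a broad fringe, while fluctuating intensity or off-specular scattering favours patches.

If the tests agree, draw a monolayer with polymer bound under the headgroups and an occasional aggregate, without implying any internal order. Report 5.6 µmol/m² as an apparent, area-averaged excess for deuterated SDS on air-matched water. If they don't settle it, draw only the monolayer and discuss the excess in the text.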